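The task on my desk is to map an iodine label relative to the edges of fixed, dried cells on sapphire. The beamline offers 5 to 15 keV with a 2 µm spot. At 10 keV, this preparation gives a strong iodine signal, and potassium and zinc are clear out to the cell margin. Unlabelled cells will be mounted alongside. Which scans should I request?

Native calcium peaks lie close to iodine's, but the unlabelled cells will show whether my fit mistakes one for the other. Placing a label against a boundary often means combining two exposures, which is risky if one deforms the specimen. A 5 keV outline scan can shrink even dried cells, probably through dose, so that surface label mapped afterwards seems internal. That isn't seen everywhere, and I'd test it on a spare cell if I needed two energies.

For that mismatch to arise, though, outline and label must be recorded at different times. Here potassium, zinc and iodine all arrive in the same spectrum at each pixel, so there's no earlier outline to go out of date, and no need for 5 keV at all.

I'll request a single 10 keV scan per cell and save the full spectra. After fitting them, I'll draw the edge from potassium and zinc and read the iodine directly against it.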